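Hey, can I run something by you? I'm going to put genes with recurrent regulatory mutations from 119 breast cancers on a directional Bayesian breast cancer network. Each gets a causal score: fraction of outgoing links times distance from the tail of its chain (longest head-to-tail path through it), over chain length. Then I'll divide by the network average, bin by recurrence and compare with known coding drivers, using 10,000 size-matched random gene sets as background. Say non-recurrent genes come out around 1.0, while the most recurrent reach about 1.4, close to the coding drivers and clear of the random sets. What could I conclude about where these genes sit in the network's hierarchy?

You could conclude that the most recurrently mutated genes tend to sit towards the upstream, regulator end of this network, about as much as known coding drivers do, while non-recurrent genes look average.

A high score needs both a large share of outgoing links and a position far from the tail, and your random sets show that a 40% elevation is unlikely for an arbitrary group of that size. I did wonder about using the longest path, since several chains can run through one gene and the shortest would give some a different score. But position is divided by chain length, the outgoing fraction doesn't depend on the path, and heads and tails stay heads and tails either way. The drivers and random sets are also scored by the same rule. To create your gap, that choice would have to favour recurrent genes specifically, and nothing here suggests it would.

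I'd keep the definition and report a driver-like upstream position for the group within the inferred hierarchy.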